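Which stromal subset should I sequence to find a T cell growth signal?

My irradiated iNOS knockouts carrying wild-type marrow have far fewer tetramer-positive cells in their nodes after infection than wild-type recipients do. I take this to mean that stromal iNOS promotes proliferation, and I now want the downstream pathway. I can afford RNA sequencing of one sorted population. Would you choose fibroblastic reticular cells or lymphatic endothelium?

Best answer: Hold off until you know those nodes recruited cells. Irradiated iNOS knockouts may fail to trap circulating lymphocytes although intact knockouts trap normally, which can make a brake on expansion look like a growth signal.

For each chimera type, divide geometric mean node cellularity after infection by that of its own uninfected controls. Repeat with bystander lymphocytes, and run unirradiated mice of both genotypes alongside. If your knockout chimeras stay near one while the others swell, the stromal effect is unresolved, and you could be sequencing in search of a pathway that does not exist.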